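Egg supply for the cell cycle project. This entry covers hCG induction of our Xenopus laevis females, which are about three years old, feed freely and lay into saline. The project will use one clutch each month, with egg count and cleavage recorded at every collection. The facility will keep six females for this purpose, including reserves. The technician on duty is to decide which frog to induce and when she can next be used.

1. Check demand. When eggs are short or fewer frogs are wanted, repeating hCG after seven days, before the rest, nearly doubles yield. Here six females already cover one clutch a month.
2. Choose the longest-rested female, because rotation gives each frog well over three months off.
3. Give 500 U hCG once. A repeat would add a procedure and a higher, short-lived corticosterone peak for unneeded eggs.
4. Log egg count and cleavage, so that poor layers are noticed.
5. Return her to rest and continue with single inductions.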